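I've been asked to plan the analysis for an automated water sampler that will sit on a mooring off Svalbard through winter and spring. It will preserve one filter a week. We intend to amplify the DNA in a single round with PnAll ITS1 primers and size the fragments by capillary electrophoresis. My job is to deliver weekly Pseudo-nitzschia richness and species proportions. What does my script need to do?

I can't simply have it count peaks. With nested PCR on Alaskan seawater and sea ice, these primers commonly give a 190 bp peak from Fragilariopsis oceanica, which adds a false species and pushes down each real proportion. Its frequency with one-step PCR, off Svalbard or in winter and spring isn't established, so I won't assume we're free of it.

The script needs a classification table before anything else. I'll calibrate against sequenced products, keep 1 bp resolution and have our common peaks sequenced, including any at 190 bp. The Alaskan size assignments shouldn't stand in for local identifications. Anything identified as F. oceanica stays out of Pseudo-nitzschia, and unidentified sizes get no genus.

My first attempt will count confirmed species and divide each signal by the confirmed total. A parallel all-peak calculation will show whether the weekly values or seasonal trends depend on that choice. Some unassigned peaks might be true Pseudo-nitzschia, so I'll head the output "confirmed species only" and add two columns for the F. oceanica and unassigned fractions of total signal.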